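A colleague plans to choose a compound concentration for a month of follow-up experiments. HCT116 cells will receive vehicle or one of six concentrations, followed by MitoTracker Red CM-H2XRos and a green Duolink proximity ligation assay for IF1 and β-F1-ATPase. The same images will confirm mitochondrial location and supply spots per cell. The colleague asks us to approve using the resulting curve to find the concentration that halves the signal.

The chosen concentration will be only as reliable as the counts behind it. In this system, bench experience is that MitoTracker-loaded cells show fewer spots. The size of the drop is unknown, and it could reflect the dye, a comparison of single planes with projections, or both. An equal fractional loss at every concentration would leave the halfway point unchanged, but we cannot assume equal losses. I recommend the following precaution, although it has not been shown to yield better counts.

First, seed paired coverslips for vehicle and every concentration. Add dye-free controls lacking one primary antibody and, if available, cells lacking one target.

Second, load one member of each pair with the dye at 500 nM for 30 minutes before fixation. Fix everything in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry out blocking, overnight primary incubation, PLUS and MINUS probe binding, ligation and amplification side by side, then mount with DAPI.

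Third, image the unstained cells from top to bottom and generate maximum projections. Using a single threshold derived from the negative controls, calculate total spots divided by nuclei. Express each value as a fraction of the vehicle value and fit the curve to those numbers.

Fourth, confirm location in individual planes from the stained partners, because flattening a stack produces false overlap.

Fifth, measure mitochondrial content, since a compound that reduces it could lower the count for that reason alone. Prefer immunostained area to MitoTracker volume if the compound alters membrane potential, which governs dye uptake. Where content varies, also plot mean spots per cell divided by mean content per cell.

I would approve the plan with these changes, with the follow-up concentration read from the dye-free curve.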